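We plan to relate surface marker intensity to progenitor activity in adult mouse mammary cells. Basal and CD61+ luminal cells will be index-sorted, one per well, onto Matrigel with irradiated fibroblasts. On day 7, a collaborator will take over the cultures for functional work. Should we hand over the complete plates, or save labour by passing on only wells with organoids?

The economical option discards candidates on appearance before their function is examined. If some true cases lack that appearance, they are lost as a group, and no later care with the survivors restores them. Fly lines screened by PCR after transposon excision can suffer this fate: a mutant lacking detectable protein gives a normal band, possibly because its lesion is small and distant, and is thrown away.

The normal band here is a well that looks empty. Luminal progenitors often produce clones too small to notice, so selecting organoids would discard about half of them while keeping most basal ones. Luminal markers would then seem to predict a lack of progenitor activity, when they were really predicting small clones.

Hand over the complete plates, unfixed. Ask for every well to be dissociated separately with dispase and trypsin, and replated with irradiated fibroblasts in colony medium containing serum, EGF and 10 µM Y-27632, at 5% oxygen. Invisible clones should be plated entirely and large ones diluted. After 6–7 days, relate marker intensity to two separate outcomes: how frequently wells yield any epithelial colony, and how many colonies each positive clone yields after correction for dilution.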